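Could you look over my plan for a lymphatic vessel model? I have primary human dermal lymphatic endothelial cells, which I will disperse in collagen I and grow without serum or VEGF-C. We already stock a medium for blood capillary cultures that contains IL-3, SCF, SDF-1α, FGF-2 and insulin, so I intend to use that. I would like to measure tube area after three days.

Keep that medium, but add four drugs from the first feed. On the factors alone, lymphatic cells mostly make cords that seem to come apart, possibly through excess contraction and regression signaling.

Embed passage 3–9 cells at 2 million/mL in 2.5 mg/mL collagen and allow 30 minutes for setting. Feed at once with Medium 199 containing Reduced Serum Supplement II for insulin, 50 ng/mL FGF-2, and IL-3, SCF and SDF-1α at 40 ng/mL each. That feed must also contain 10 µM forskolin and 100 µM IBMX to raise cyclic AMP, 10 µM SB239063 to inhibit p38, and 10 µM tubacin to inhibit HDAC6.

Renew everything at 48 hours and fix at 72. You should get branched, hollow networks without VEGF-C or phorbol ester. Stain for CD31, verify lumens in confocal cross-sections, and measure area at positions chosen beforehand.

The supporting evidence is mainly images from one laboratory, so run some gels without drugs to see how much your cells benefit.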